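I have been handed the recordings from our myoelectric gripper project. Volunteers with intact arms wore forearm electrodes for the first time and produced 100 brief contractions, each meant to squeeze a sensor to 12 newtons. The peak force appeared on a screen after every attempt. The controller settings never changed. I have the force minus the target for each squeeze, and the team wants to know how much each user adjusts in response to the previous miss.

These volunteers had to discover how muscle activity translates into grip force. Someone who began by squeezing far too hard will have a run of large positive errors, which would dominate a regression over the session and pull the rate down. I would end up ranking users partly by how wrong their first guess was. A constant-rate state-space model would not automatically rescue me, since those same errors would drive its fit.

So the main job is to locate each user's settled squeezes.

1. I will fit an intercept-only robust regression, with bisquare weights, to the last ten signed errors.
2. I will record the width of that mean's 95% confidence interval, 2·t(0.975, n−1)·SE, where n is the number of squeezes and SE is the standard error.
3. I will add one earlier squeeze and refit, repeating until all 100 are included.
4. I will keep the window with the narrowest interval. Stable squeezes tend to tighten it, while learning squeezes widen it.
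5. Using only that window, I will robustly fit e[t+1] − e[t] = b0 + b1·e[t], where e is the force error.
6. I will report −b1, its confidence interval and the squeezes used.

This search returns a window even for someone who never mastered the controller, so I need to plot each series and see that the chosen errors lie flat near zero. Very short windows deserve suspicion. The rule is supported mainly by simulations, so I will also check that a somewhat later start gives a similar rate.

Finally, the rate is roughly one minus the lag-one autocorrelation, which means independent noise scores about one without any correction. I will compare it with rates from shuffled copies of the same window and present it to the team as an index, since it is not a literal fraction corrected.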